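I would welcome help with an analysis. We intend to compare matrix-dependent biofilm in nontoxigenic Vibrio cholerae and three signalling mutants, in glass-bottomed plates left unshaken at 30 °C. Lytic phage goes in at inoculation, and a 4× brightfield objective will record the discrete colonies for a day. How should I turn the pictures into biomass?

Your pictures show shapes in a mixed culture without revealing what they are made of. Any count of that sort gains whatever resembles its target. Automated pollen scoring, for example, mistakes stained blobs for living grains, which flatters the varieties that carry most blobs.

Your extra objects also favour particular strains. Following lysis, mutants short of matrix can form aggregates that wild type lacks. Accept everything dark, and a defective mutant may look normal or even superior. Unlike the pollen blobs, these objects are large, so removing specks won't help.

Include a matrix-synthesis knockout, with and without phage, for the whole day. Invert the images, normalise local contrast, blur and apply a fixed threshold. Then compare object areas in infected knockout and wild-type wells, and put a ceiling between them. About 0.026 mm² has worked, but derive your own. Sum the intensity of retained objects, and check on unused wells that the knockout falls near zero while small mutant colonies survive.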